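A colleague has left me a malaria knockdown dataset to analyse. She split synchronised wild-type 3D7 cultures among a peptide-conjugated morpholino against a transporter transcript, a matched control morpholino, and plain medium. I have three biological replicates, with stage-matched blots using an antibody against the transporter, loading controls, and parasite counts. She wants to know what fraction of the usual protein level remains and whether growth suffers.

Most people would start by dividing the treated signal by the control signal, and I just need to decide whether that control represents normal expression. It might not if the knockdown relied on a cassette such as HA-glmS inserted into the gene. Editing can move the baseline before treatment, and I would then need to measure the parent without relying on the tag.

These cultures are wild-type 3D7, however, so no insertion exists to move the baseline. The usual calculation is right.

I will check that the bands are unsaturated, normalise each to its loading control, and calculate r = targeting morpholino/control morpholino within each replicate. The plain-medium cultures will tell me whether the control reagent has an effect of its own. Provided it does not, I can report 100 × r as the percentage of normal protein remaining, with its uncertainty. I will compare parasite counts across the same groups. If growth holds up, I will say that this degree of depletion was tolerated over the period measured.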